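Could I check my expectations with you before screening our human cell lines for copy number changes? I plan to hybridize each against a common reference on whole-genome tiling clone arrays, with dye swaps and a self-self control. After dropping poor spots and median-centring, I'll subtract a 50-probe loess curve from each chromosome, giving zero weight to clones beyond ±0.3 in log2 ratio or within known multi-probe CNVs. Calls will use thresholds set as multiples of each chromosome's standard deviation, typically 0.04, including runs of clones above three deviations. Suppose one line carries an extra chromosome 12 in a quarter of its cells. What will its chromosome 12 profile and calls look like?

I'll start with the size of the signal. An extra copy in a quarter of otherwise diploid cells gives 2.25 copies on average, so the log2 ratio is about 0.17, perhaps less with array compression. That is roughly four standard deviations, and genome-wide median-centring will barely reduce it.

My concern is the loess step. This kind of correction suits constitutional DNA, where real variants are short or large in amplitude, so broad, shallow shifts can be treated as artefact. A mosaic trisomy is itself broad and shallow. Nearly every chromosome 12 clone will fall inside ±0.3 and keep its weight, while masking known CNVs protects only scattered regions. The curve will therefore follow the whole offset and subtract it. The gain would need to be present in roughly half the cells just to reach the cutoff. Dye swaps and the self-self control won't reveal the loss.

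I expect a flat chromosome 12 profile centred on zero, with a standard deviation near 0.04 and no trisomy call, although ordinary focal CNVs will still appear. To detect it, I would compare each chromosome's median with the other autosomes before loess correction, where chromosome 12 should stand out at up to about +0.17, and confirm by interphase FISH.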